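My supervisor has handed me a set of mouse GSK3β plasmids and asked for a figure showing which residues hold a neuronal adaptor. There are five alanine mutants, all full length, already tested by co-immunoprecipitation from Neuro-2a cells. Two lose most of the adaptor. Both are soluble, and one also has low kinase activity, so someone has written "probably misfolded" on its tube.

I cannot label either mutant yet. GSK3β is inhibited by phosphorylation at S9, and a substitution elsewhere could increase it. That might explain weak binding and low activity in a perfectly folded protein. I do not know that it happens here, but solubility cannot rule it out.

After confirming the numbering, I need twelve constructs: wild type, S9A, five singles and five doubles carrying S9A. I will run them together and probe the precipitates for GSK3β, adaptor and phospho-S9, with S9A as the antibody's negative control. Both signals get divided by precipitated GSK3β. The reference for singles is wild type, while doubles need S9A because lifting inhibition might improve binding by itself.

If phospho-S9 goes up and the double gets the adaptor back, I will mark that residue as probably regulatory. Partial recovery leaves both roles open. If binding stays low either way, I have a possible contact and still need a folding test. Kinase activity gets its own panel, since it cannot stand in for binding.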